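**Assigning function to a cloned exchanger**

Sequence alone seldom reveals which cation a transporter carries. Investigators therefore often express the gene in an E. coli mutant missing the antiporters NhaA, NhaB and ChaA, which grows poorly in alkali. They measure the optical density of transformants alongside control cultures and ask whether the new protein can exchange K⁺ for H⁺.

Turbidity in these cultures reflects both the cloned protein and the host's residual alkali tolerance. The customary 87 mM KCl strengthens the latter, so even negative controls grow at pH 8.0. Compensating with pH 8.5 can arrest genuine positives. For a clear answer, use tryptone–yeast extract medium without added potassium or sodium salts, buffered to pH 8.0 with 100 mM HEPES–Tris, and read OD600 after 24 hours at 37 °C. Experience with these conditions is narrow, so confirm that known positives and negatives separate, and re-examine failed candidates with KCl restored.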